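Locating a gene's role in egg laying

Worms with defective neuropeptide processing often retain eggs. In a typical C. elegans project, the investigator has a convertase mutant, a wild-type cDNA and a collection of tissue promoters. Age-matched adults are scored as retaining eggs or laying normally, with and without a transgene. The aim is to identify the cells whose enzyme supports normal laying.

Stopping at the first promoter that rescues can give the wrong answer. A convertase sometimes works from a tissue that makes no detectable substrate, possibly because it is secreted. For insulin-dependent dauer formation, the intestine can be at least as effective a source as neurons. The evidence is slender, however, and laboratories differ for unknown reasons. Other traits are restored completely from certain neurons and not at all from intestine, so test which pattern egg laying follows.

Map the enzyme and its candidate substrates separately. Express the enzyme in the substrate-producing cells, its other native tissues, and one tissue where it is normally absent. Use non-transgenic siblings as negative controls, since no tissue is guaranteed to fail. Calculate rescue as (M − T)/(M − B), using the retention frequencies of mutants (M), transgenics (T) and the background strain (B). Check promoter specificity and expression levels before comparing tissues.

Most importantly, delete the endogenous gene in each candidate tissue and confirm rescue at single copy. Base any claim of normal requirement on the deletions.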